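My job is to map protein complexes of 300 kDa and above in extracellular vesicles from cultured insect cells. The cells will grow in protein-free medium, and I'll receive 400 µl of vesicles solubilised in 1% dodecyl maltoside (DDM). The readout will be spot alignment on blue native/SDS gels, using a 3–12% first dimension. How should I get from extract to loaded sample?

Serum contamination would normally head my list, but this medium contains none. What holds my attention is that nothing has yet parted the proteins from the material they were embedded in. An extractant that dissolves both leaves both in the supernatant, and the unwanted component can spoil resolution however clear the tube looks.

For me that component is the vesicle bilayer. Lipid is suspected of making bacterial outer membrane vesicle extracts smear on native gels. I don't know that insect vesicles behave alike, but if they do, my map will omit real complexes. Desalting is unlikely to help, as lipid in micelles would emerge with the protein.

I'll therefore test the ultrafiltration wash that improves the bacterial samples. After clarifying, I'll keep half untreated and add 1.8 ml of cold native sample buffer with 0.5% DDM to the other 200 µl. I'll spin that back to 200 µl on 100 kDa regenerated cellulose, which should hold my complexes without greatly concentrating detergent. After a fresh protein assay, each 20 µl of washed sample gets 0.5 µl of 5% Coomassie G-250 just before loading. I'll compare equal protein loads and keep the wash if the spots tighten and the complexes stay intact.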